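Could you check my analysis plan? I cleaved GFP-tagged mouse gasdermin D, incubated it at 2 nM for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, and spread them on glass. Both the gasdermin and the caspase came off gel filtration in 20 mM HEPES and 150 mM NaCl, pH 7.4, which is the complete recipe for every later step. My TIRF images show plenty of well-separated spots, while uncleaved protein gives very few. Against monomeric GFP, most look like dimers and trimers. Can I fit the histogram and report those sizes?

A bilayer image records only protein that stayed attached, so a size histogram has to be read together with spot density. At nanomolar gasdermin D, that becomes a concern when DTT, TCEP or 2-mercaptoethanol is present, since 1 mM can markedly suppress stable binding, although labs differ on this. Both of your proteins were exchanged into plain HEPES saline and stayed in it, so that cause is absent. Your abundant, cleavage-dependent spots provide the check that binding worked. Go ahead with the fit.

1. Record spots per area for the cleaved and uncleaved samples, correcting for any dilution.
2. Subtract the local background from each isolated spot.
3. Take the unit brightness from monomeric GFP imaged with identical settings.
4. Fit Gaussians centered at integer multiples of that unit, and convert their areas to fractions.
5. Correct those fractions for GFP tags that do not fluoresce.

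Dimers and trimers are what you should expect at 2 nM. Report them as the sizes of the membrane-bound assemblies, and state the concentration, because more protein gives larger oligomers.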